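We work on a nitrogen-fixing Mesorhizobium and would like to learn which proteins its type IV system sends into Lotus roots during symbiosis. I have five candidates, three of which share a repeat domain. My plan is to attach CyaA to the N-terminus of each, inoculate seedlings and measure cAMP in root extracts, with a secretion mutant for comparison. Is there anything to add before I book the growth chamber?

N-terminal tagging is customary because it leaves the typical C-terminal signal free, but it misses substrates that are delivered efficiently only with CyaA at their C-terminus. Book space for ten fusions, tagging each candidate at either end under the same promoter. Include all three repeat proteins, because relatives can have opposite preferences. Verify expression and compare each fusion with background and your mutant. One reproducible, secretion-dependent positive is enough, whereas a lone negative orientation remains inconclusive even when well expressed. Evidence for these preferences is sparse, and the paired constructs will check for them in your symbiont.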